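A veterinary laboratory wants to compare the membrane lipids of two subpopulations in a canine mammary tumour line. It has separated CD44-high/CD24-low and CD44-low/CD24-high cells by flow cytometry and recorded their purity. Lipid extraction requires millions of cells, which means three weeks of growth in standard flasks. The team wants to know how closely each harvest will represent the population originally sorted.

With S stem-like and N non-stem cells, stem-like purity is S/(S+N). Suspension in mammosphere medium raises this ratio mainly by eliminating N, so enrichment cannot demonstrate stability. Attached in that medium, S can generate N within two weeks, lowering purity, while separately sorted N dies.

Faithful harvests require both survival and little conversion. Adherent growth in supplemented DMEM:F12 with 10% serum can provide both for about a month in transformed human mammary cells. Findings vary across laboratories, so first grow both canine fractions for 14 days in each candidate medium, comparing viability, CD44/CD24 and morphology.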